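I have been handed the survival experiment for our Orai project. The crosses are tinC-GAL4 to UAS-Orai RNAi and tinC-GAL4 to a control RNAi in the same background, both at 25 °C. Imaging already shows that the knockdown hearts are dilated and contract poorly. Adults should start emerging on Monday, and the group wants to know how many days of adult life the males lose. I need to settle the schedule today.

Before I fix the schedule, is there anything about this cross that would kill flies for a reason other than the heart? The case I know of involves hand-derived drivers. Because hand is also expressed in the wing hearts, Stim or Orai knockdown with 4xhand-GAL4 can leave wings blistered or torn. Those flies probably get stuck in the food, and the lifespan deficit can look two to three times its wingless size. With that driver I would remove the wings from every group on the day of eclosion.

Our driver is tinC-GAL4, which spares the wings. That route to early death is absent, so I will run an ordinary assay on intact flies.

1. I will collect adults daily and count each fly's age from its own eclosion day, since cardiac knockdown can delay emergence by about a day.
2. I will separate the sexes under brief CO₂, giving both genotypes the same exposure and taking males without choosing the healthiest.
3. After recovery, they will go into vials of up to ten at 25 °C.
4. Every three days I will score deaths and transfer survivors to fresh food, noting any stuck flies and censoring escapes.
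5. I will run at least three independent cohorts of about 30 males per genotype, with more if the pilot cohorts vary widely.
6. For each cohort I will draw Kaplan–Meier curves and subtract the knockdown median from the control median. I will report those differences with their mean and uncertainty.

Then I will set the survival result beside the contractility data. Small cohorts can leave a moderate deficit statistically uncertain, so independent repeats are the best use of my time. I can label the vials this afternoon and begin collecting on Monday.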